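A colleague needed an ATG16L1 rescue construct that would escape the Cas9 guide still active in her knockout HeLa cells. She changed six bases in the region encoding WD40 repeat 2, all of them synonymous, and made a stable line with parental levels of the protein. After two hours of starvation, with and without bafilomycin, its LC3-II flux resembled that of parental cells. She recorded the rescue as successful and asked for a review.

Her conclusion stands. Trouble arises when WD40 protein sequence is removed. Losing one repeat can abolish LC3 lipidation and prevent FIP200 binding at a site that is still present. Losing the entire domain is milder, but can cause hours of delay and poor basal turnover that one stimulated sample misses. Reports differ between labs, so check those effects yourself if you make deletions. Her synonymous changes leave every amino acid in place, and the propeller is whole. The ordinary flux comparison is appropriate, and she can start using the line.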